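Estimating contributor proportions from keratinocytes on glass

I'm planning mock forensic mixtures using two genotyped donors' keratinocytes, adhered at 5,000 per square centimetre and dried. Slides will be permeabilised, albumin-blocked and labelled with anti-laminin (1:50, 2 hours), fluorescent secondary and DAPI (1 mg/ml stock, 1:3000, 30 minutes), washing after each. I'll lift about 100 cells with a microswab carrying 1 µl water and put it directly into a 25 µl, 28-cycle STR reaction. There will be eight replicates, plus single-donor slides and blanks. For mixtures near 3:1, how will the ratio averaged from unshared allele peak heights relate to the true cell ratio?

Each diploid cell contributes about 6 pg of DNA, and at 28 cycles STR peak heights are roughly proportional to template. One hundred nucleated cells supply about 600 pg, including about 150 pg from the minor donor, normally enough for both profiles.

Direct PCR has no clean-up, so could the stains inhibit it? DAPI starts at about 0.33 µg/ml. Even a whole microlitre of unwashed stain would give only about 13 ng/ml in the reaction, far too little to matter, and washing leaves mainly the trace bound in the nuclei. Residual antibody is similarly negligible, and albumin tends to help PCR. Both donors' DNA also shares the same treatment and tube, so neither is favoured.

The averaged peak ratio should therefore track the cell ratio, near 3:1, once homozygous alleles are counted as two copies. Sampling 100 cells gives a minor fraction of roughly 25 ± 4% (one standard deviation), so with amplification noise, individual lifts will mostly fall between about 2:1 and 4.5:1. The mean of eight should lie close to the true proportion.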